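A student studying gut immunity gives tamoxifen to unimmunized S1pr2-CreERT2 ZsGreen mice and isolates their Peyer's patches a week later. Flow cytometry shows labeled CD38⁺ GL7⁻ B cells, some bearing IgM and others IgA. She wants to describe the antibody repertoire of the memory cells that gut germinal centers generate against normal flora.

Question 1. Does the label establish where these cells arose?

It does not. The driver also marks activated cells that form memory without a germinal center, and both kinds occur in Peyer's patches. After protein immunization, roughly half can be of this direct kind, even with delayed labeling.

Question 2. How should she separate them?

She should add a division recorder, Vav-tTA with Col1a1-tetO-H2B-mCherry, and start doxycycline three days before tamoxifen so that proliferation dilutes mCherry. Using each mouse's follicular cells as the high standard and germinal center cells as the low standard, she sorts mCherry-low labeled memory. Choosing IgA instead would omit genuine IgM output, and choosing antigen binders could concentrate the wrong cells.

Question 3. What must she verify?

Evidence from different labs is mixed, and proportions after immunization may not apply to the gut. She should confirm that nearly all germinal center cells lose mCherry, that high memory is essentially unswitched, and that low memory has more mutations. Even then, her sample is only predominantly germinal center-derived.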